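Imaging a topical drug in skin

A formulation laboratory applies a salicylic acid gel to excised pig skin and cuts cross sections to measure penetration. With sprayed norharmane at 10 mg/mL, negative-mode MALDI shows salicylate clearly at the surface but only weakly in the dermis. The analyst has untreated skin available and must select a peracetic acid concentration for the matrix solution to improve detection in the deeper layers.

Use small increments, such as 0, 2, 3.5, 5 and 7 mM. Enhancement is expected near 5 mM, is slight at 1 mM, and becomes suppression by 10 mM, so a conventional dilution series can miss it entirely. Spray each mixture over replicate salicylate spots on untreated skin and compare intensities at m/z 137.02. Examine the crystals on the skin microscopically, because signal falls as they become coarse and uneven. Select a reproducible gain with a fine coating, favoring less additive in a tie. These concentrations rest on sparse evidence from other tissues, so skin needs this check.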